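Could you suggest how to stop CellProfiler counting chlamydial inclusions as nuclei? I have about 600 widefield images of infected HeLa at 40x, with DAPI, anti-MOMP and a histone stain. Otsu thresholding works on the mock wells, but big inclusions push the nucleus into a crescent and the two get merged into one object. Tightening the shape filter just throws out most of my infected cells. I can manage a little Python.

Segment the inclusions first and mask them out of DAPI before finding nuclei.

Run IdentifyPrimaryObjects on lightly smoothed MOMP with hole filling and a generous size range. Pass those objects to MaskImage, invert the mask and apply it to DAPI. Then identify nuclei with Otsu, dropping the shape filter and turning off shape declumping, which splits crescents. If bacterial rims remain, expand the inclusions by two or three pixels.

If MOMP is too patchy, segment on the histone channel, provided it spares inclusions and isn't the mark you're measuring, since that would bias against dim nuclei. Otherwise, try Cellpose in Python, fine-tuned on a few corrected images.

Check outlines on about 20 fields across conditions before running all 600, making sure the mask isn't clipping nuclei.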